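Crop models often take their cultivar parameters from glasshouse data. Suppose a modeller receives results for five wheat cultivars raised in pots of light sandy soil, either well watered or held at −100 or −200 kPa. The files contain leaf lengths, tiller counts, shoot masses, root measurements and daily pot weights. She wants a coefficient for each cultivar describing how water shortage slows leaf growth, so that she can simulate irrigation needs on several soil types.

A coefficient will transfer between soils only if it is attached to the right cause. Soil strengthens as it dries, and even a loose loamy sand can climb from about 0.3 MPa penetrometer resistance to 1 MPa at −200 kPa. Impeded roots restrain the shoot, probably by signalling. At 0.75 MPa, expect well-watered wheat to lose around 10–20% of its leaf length and up to half its tillers, even with extra nitrate. A direct fit would assign all such losses to water.

The essential first step is to measure strength. Pack the same soil to the same density, and calibrate both matric potential and resistance, using a 2 mm, 30° cone, against water content. Each daily pot weight then gives both stresses, including their earlier onset under larger plants.

Second, examine root diameter between treatments given equal nitrate, which itself increases mean diameter. Impedance thickens roots, whereas water stress alone usually leaves them unchanged or thinner.

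Third, regress final daily transpiration T on shoot dry mass S and root length density R, as T = a + bS + cR, and then add watering treatment. A good initial fit that improves only modestly suggests that water supply was secondary, although size is itself affected by treatment.

Fourth, and most tellingly, impose impedance without drying. Stand sand columns in nutrient solution with the water table 30 cm below the surface. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. Compare cultivar rankings and stressed-to-control ratios, because absolute biomass may differ tenfold between systems.

If the responses match, the pot coefficients should not enter the model as water-shortage parameters. Without the checks, they describe only the drying of that particular soil. The reasoning rests on limited, indirect evidence from young wheat and does not establish rankings for tillering or yield. Water shortage may still dominate when drying is severe or roots are sparse.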